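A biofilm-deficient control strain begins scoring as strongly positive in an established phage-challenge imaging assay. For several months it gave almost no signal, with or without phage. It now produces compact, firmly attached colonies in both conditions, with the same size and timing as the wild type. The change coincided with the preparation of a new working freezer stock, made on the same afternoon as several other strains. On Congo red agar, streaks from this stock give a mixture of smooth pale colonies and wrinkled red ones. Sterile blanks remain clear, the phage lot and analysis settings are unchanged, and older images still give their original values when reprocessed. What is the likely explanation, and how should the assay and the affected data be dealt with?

The new working stock is most likely contaminated with the wild type or another biofilm former handled that afternoon. The two colony types point to a mixed culture, and even a small matrix-producing minority can take over a surface. A revertant or suppressor is possible, but fits the timing less well.

Quarantine that stock and streak it on Congo red beside the original master and wild type. Purify three to five colonies of each type, check the mutation by flanking PCR or sequencing, and assay them separately. A wild-type allele in the red colonies indicates contamination if the mutation is a deletion. If they retain the mutation, consider a suppressor or another strain, which genome sequencing can distinguish.

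Rebuild the stock from a verified single colony from the master, and confirm low signal with and without phage before resuming. Use a purified, genotyped pale colony only if no clean master survives. Check the other stocks made that afternoon too, since contamination of a wrinkled strain could be invisible, and in future handle one strain at a time.

Flag every run that used the new stock and exclude its control values, recording why. Repeat experiments that relied on it for thresholds, normalisation or key conclusions. Other comparisons may be usable once those strains are verified, and earlier data stand. Leave the analysis settings unchanged.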